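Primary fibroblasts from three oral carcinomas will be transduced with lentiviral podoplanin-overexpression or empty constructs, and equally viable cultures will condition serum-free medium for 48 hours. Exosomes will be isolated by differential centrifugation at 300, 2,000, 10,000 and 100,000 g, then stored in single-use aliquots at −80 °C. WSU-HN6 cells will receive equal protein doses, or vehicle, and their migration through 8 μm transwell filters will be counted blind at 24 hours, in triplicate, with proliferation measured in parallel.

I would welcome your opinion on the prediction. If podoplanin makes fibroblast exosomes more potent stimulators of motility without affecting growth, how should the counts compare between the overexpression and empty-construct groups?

The step I would look at first is the lentiviral transduction, because residual particles would pellet with exosomes at 100,000 g. Any that reached WSU-HN6 cells could deliver podoplanin directly, which the empty vector would not mimic. However, standard vectors do not replicate, and the fibroblasts make no new virus. Enough of the original inoculum would have to survive washing, culture and 48 hours of conditioning at 37 °C to transduce a substantial share of recipients and alter their movement within a day. That is unlikely if you wash and passage the fibroblasts before collection. The same steps dilute any polybrene or selection drug.

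The spins can also collect debris and protein aggregates, and serum withdrawal may add to these by stressing the cells. To create or hide a difference, this material would have to differ substantially between groups, either in activity or in its share of the protein dose. Your cultures are equally viable and identically handled, and the 2,000 and 10,000 g spins remove most large fragments. Some contamination is likely, but a large imbalance is not. It mainly limits how confidently you can assign the activity to exosomes specifically among the small vesicles in the pellet.

Freezing and tube surfaces can cost some vesicles, but both groups undergo one thaw in the same plasticware, and there is no good reason to expect selective loss of the podoplanin preparation's activity.

If your hypothesis holds, you should count more migrated WSU-HN6 cells with overexpression exosomes than with empty-construct exosomes from the same patient, while proliferation remains similar. The empty-construct group will probably exceed vehicle too, although your hypothesis does not require that. Because doses are matched by protein, the difference would indicate greater potency per microgram of preparation. Its size cannot be predicted from the design, but its direction should be consistent across the three fibroblast isolates.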